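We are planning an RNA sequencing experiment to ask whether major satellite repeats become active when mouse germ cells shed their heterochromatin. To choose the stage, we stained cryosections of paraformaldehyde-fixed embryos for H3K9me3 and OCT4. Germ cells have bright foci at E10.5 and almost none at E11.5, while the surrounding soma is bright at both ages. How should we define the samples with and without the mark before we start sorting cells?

Those labels depend on what a dark nucleus means. Fluorescence is roughly the amount of mark multiplied by the fraction that the preparation leaves detectable. The germ-to-soma ratio therefore measures abundance only if both cell types share that fraction. At E11.5, routine fixation can selectively suppress germ cell staining, so bright soma validates nothing. Neither does E10.5, when H3K9me3 stains without special handling.

To separate the two factors, hold the tissue constant and change the preparation. More fixation preserves the signal, possibly through epitope availability, though that is unproven.

1. Thaw spare E11.5 cryosections and wash them in PBS.
2. Post-fix for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde. Give a neighbouring slide only ten minutes at room temperature to expose any dependence on fixation.
3. Rinse, block and stain without heat retrieval, then image at identical settings.
4. Confirm in drying-down nuclear spreads from fresh gonads.

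Label a sample as lacking the mark only if post-fixed sections and spreads agree. Expect H3K9me3 to persist with some reduction, in which case the sequencing cannot test what happens without it.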